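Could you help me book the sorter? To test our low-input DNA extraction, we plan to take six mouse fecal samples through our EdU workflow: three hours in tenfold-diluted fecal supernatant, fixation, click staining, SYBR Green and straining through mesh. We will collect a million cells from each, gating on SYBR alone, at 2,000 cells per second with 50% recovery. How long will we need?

Most people would worry about fecal debris blocking the nozzle, but your straining step addresses that.

What catches my eye is the incubation in an unenriched liquid, since poorly fed cells may stop copying DNA. Mouse fecal bacteria show essentially no EdU labeling in diluted supernatant, probably for that reason. Anyone collecting EdU-positive cells would need to mix it 1:1 with reduced BHI broth, and would then be measuring replication potential.

That loss can upset a booking only if collection depends on the label. Your gate accepts every DNA-stained cell, replicating or not, so the timing holds even if none takes up EdU.

Keep your medium and calculate as usual. A million divided by 2,000 per second and by 0.5 recovery is 1,000 seconds per sample. Book 100 minutes for the six, plus setup and rinses.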